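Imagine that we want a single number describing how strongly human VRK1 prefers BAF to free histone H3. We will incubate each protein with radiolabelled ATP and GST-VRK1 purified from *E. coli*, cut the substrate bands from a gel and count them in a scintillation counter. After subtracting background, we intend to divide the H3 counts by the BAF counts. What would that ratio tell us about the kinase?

Early in a reaction and below signal saturation, a band's counts follow C = k × E × t × a. Here k converts phosphate to counts, E is the molar amount of enzyme, t is time, and a is the preparation's activity per mole on that substrate.

With k, E and t fixed, the proposed ratio is a(fusion, H3) / a(fusion, BAF). Neither term describes VRK1 without GST, and repetition only measures the same terms more precisely.

To separate kinase from preparation, we must vary the preparation. Cleave GST or replace it with a small tag, then assay both forms on both proteins together at equal E. For each substrate, calculate:

R = counts with GST-free enzyme / counts with fusion.

A general loss of active enzyme lowers both R values together. Dependence on the GST preparation lowers the candidate's alone.

For VRK1, R is about one on BAF, whereas H3 counts become indistinguishable from background. BAF's behaviour therefore cannot predict H3's. We should take the preference from GST-free enzyme, reporting its BAF activity and giving free H3 as below this assay's detection limit.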